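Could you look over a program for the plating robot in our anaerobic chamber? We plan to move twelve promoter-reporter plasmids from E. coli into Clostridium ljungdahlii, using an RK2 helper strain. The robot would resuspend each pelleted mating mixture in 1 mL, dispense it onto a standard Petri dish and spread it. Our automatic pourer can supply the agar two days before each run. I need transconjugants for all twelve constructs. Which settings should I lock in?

Pouring just before a run and dispensing a generous volume is the normal way to automate plating, but in this mating each choice costs you transconjugants. The same cells yield more on old, well-dried agar, and more in a small volume. Changing only your dispense setting would leave the penalty of two-day-old plates in place.

Why should that be? Probably dry agar soaks up the liquid and keeps the partners touching. It could also be that a small volume simply concentrates them while older agar helps the recipient survive. Your settings would be the same under either explanation.

1. Schedule the pourer about two weeks ahead, using rich agar without antibiotics. Load the plates well dried and anaerobic.
2. Wash the donor and helper, take them up together in 100–200 µL of anaerobic medium, and add the recipient pellet in its residual liquid.
3. After spreading, incubate anaerobically at 37 °C for 12–20 hours, letting the mixture dry completely before harvest and selection.

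Lock the dispense step at about 100 µL per dish.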